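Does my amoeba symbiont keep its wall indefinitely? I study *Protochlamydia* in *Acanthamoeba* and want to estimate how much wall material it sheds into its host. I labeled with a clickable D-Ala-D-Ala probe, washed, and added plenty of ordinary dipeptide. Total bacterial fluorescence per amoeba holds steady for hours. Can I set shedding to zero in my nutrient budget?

Not yet. Leftover probe can keep entering the wall despite the competitor, concealing rapid loss. Find a fast, reversible inhibitor that prevents labeling in your symbiont, perhaps MP265. Chase with and without it, sampling closely during the first hour and checking viability. Then remove it and look after 30 and 60 minutes without fresh probe. Fading followed by recovery exposes turnover masked by relabeling. The evidence comes from *Chlamydia trachomatis*, so your symbiont's wall could really be stable, but conclude that only if label survives a verified block.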